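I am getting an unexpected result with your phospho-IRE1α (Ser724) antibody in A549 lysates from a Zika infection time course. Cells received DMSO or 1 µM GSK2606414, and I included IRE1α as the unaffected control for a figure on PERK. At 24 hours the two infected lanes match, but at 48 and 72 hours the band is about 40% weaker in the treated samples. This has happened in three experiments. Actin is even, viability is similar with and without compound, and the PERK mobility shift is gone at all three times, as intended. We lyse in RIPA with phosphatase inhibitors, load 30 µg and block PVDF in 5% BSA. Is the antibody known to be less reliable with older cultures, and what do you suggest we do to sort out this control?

The likeliest cause is the compound, and I know of no culture age problem with this antibody. In Zika-infected A549 cells, GSK2606414 can spare IRE1α phosphorylation early but partly lower it by 48 to 72 hours, so IRE1α isn't a safe unaffected control.

First, blot your existing lysates for total IRE1α and a viral protein such as NS1 or envelope. If total IRE1α falls equally, the change is in abundance. Less viral protein suggests a weaker stimulus, which titers can confirm.

If both are unchanged, titrate at 48 hours, reading both sensors, though there may be no selective dose. This could be crosstalk or an off-target effect (GSK2606414 also inhibits RIPK1 and KIT), so repeat with AMG PERK 44 or PERK knockdown. Check XBP1 splicing only where infected DMSO samples show it, since it fades while IRE1α stays phosphorylated.

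For the figure, show the full time course as phospho/total IRE1α alongside PERK, and report both as affected late. Two hours of thapsigargin in uninfected cells, with and without inhibitor, tests only acute selectivity.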